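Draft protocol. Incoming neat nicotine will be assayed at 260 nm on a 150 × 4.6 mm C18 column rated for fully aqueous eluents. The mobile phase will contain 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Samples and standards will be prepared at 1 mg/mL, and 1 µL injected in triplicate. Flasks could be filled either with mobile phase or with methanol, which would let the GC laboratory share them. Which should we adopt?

Comments. Dewetting is the familiar concern with so little acetonitrile, but the column's rating disposes of it. What concerns me is that one option sends a foreign solvent into a separation sustained by a meagre supply of counterion. A method like that may hold its analyte well and still be easily disturbed at injection, for reasons not yet understood.

With hexafluorophosphate at 5 mM, 1 µL of nicotine in methanol can emerge distorted, and differently so on each run, even though it is less than a thousandth of the void volume. Mismatched triplicates might then be taken for an injector fault or a bad delivery. I would adopt the first option, as follows.

1. Dissolve both samples and standards in mobile phase, and make separate solutions for GC.
2. Preferably raise the salt to 20 mM in the aqueous component, which also tolerates 1 µL of methanol. Don't assume that an intermediate level will.
3. If shared methanol solutions and 5 mM salt both become compulsory, reduce the injection to 0.5 µL.
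4. Before issuing the protocol, overlay six injections at the final solvent, volume and highest concentration, checking shoulders, widths and tailing along with areas.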